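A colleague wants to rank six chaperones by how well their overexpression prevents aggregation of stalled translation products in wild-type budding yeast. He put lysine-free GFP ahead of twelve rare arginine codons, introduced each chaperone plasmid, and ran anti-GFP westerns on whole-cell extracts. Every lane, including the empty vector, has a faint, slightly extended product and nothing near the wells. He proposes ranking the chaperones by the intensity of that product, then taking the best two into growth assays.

The ranking cannot go ahead, because the empty-vector lane contains no detectable aggregate to prevent. The short extension probably reflects Rqc2's alanine-threonine (CAT) tails, which lysine removal favours. Tailing does not prove aggregation, and this poorly accumulating GFP variant can leave plain extracts looking aggregate-free.

He should rebuild around a carrier that tolerates losing its lysines. The working choice is HA-tagged Protein A ZZ, with arginine replacing every lysine and none in the tag or junctions. It should run without a stop into a hammerhead ribozyme and in-frame GFP. Both carrier and stall trigger should change, since their separate contributions are unknown.

Versions with a stop before the ribozyme should give similar bands with and without lysines. He should then clear extracts at about 1,000 g for five minutes, boil them in SDS, and probe the whole gel, including the stack, for HA. Once empty-vector cells show a very slow smear that disappears on deleting RQC2, he can compare chaperones on that signal, scoring tails separately.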